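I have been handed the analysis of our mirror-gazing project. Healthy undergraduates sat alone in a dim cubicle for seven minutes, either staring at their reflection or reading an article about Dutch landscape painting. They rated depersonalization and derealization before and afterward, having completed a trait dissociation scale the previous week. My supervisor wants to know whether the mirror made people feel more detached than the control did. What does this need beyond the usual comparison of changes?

A group difference understates an induction when the controls become detached too. That would worry me if ours had passively watched nature footage alone in that cubicle, which can raise depersonalization and derealization in average and high dissociators. But ours read a factual article, which appears to leave those feelings largely unchanged, even though it can increase absorption. So I will go ahead with the ordinary repeated-measures model of condition, time and trait score, and report the mirror group's change minus the readers' change, with its confidence interval.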